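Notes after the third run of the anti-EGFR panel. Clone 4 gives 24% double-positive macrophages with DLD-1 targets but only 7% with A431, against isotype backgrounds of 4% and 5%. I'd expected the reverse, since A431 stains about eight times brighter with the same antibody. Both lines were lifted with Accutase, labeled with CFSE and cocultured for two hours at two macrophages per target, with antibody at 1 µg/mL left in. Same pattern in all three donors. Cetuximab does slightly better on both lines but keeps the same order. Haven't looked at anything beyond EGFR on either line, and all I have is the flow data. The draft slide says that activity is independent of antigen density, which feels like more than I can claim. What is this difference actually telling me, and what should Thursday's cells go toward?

My best bet is that A431 is simply harder to eat. Cetuximab gives the same order, which points to the targets rather than clone 4. Two unrelated lines can't isolate antigen density, so the slide should read "Clone 4 gave more double-positive macrophages with DLD-1 than A431, despite lower EGFR staining."

The first suspect is stronger inhibitory signaling, particularly through CD47. Next is size or clumping, since A431 is cohesive and may need straining just before plating. A target has to be enclosed, so a large one can be well coated yet poorly eaten, though size isn't a consistent barrier and may matter less for macrophages than for monocytes. Less likely, 1 µg/mL undercoats A431, or attached DLD-1 cells inflate the double positives. Before Thursday, I can check target scatter, doublets and CFSE brightness in the existing files.

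Thursday's cells should go to both lines with isotype or clone 4, each with and without CD47 blockade at about 10 µg/mL. The blocker needs to be Fc-silent or F(ab')2 so it doesn't opsonize. I'll add clone 4 at 10 µg/mL, stain spare targets for CD47, compare both lines' diameters in suspension with the macrophages', counterstain for EpCAM after harvest to flag attached targets, and look down the microscope before lifting.

A disproportionate A431 rescue with blockade would implicate CD47, while rescue by dose would mean undercoating. If neither helps and I see clumps or stalled engulfment, I'll try better dissociation and four hours. A real density claim would need graded EGFR expression in one line.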